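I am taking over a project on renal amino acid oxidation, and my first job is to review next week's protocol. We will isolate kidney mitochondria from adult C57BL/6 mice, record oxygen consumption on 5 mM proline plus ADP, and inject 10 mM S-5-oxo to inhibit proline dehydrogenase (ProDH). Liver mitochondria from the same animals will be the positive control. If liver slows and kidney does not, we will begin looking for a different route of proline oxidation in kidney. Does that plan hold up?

First I need to make tetrahydro-2-furoic acid (THFA) the main inhibitor. Under our conditions, S-5-oxo inhibits liver respiration but has no detectable effect in kidney, even though both run through ProDH. As written, the plan would send us after another pathway for no good reason. The cause of the tissue difference is unknown, and a liver control cannot vouch for inhibition in kidney. THFA inhibits dose-dependently in both.

My working order will be as follows.

1. I will record respiration at 37 °C with 5 mM proline and 2 mM ADP. Glutamate plus malate stay out because they mask the proline signal, and succinate stays out because it acts synergistically with proline.
2. I will titrate fresh, pH-matched THFA up to 10 mM, giving a parallel chamber equal volumes of vehicle.
3. I will repeat the titration on succinate alone. I cannot assume specificity at millimolar doses, and a drop here would flag nonspecific respiratory inhibition.
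4. If proline respiration does not change, I will assay ProDH with and without THFA. Each reaction gets 0.25 mg mitochondria, 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate, pH 7.4, for 30 minutes at 25 °C.
5. I will stop the reactions with 10% trichloroacetic acid (half the final volume) and fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol (one-tenth the final volume). After 30 minutes, I will read them at 440 nm against a proline-free blank. I expect 10 mM THFA to remove most activity in both tissues.

A dose-dependent fall that spares succinate respiration will support ProDH dependence. An unchanged rate will count against it only if the enzyme is almost fully blocked under the same conditions. I will order THFA today and remove the search for another pathway from the schedule.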